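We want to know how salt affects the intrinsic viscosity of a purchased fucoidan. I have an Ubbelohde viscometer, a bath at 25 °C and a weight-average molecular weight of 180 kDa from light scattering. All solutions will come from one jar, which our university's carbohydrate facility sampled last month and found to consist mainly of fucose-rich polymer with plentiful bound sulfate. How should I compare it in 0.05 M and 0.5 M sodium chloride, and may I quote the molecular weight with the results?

You can start the viscometry and quote the molecular weight. Size becomes misleading when a lot's composition is unknown, because a powder without fucoidan can still produce a credible light-scattering result. The facility has established fucose and sulfate in the very jar you are using, so further identity tests would add nothing.

1. Determine moisture on a separate portion so that you can express concentrations as dry mass per volume.

2. Prepare a stock in each salt solution, starting near 10 mg/mL, and let it dissolve completely. Dialyze each against its own solvent, keeping the final outside liquid for blanks and dilutions. Correct the concentration for any change in volume.

3. Filter the solutions and solvents to remove dust. Mount the clean viscometer vertically and allow each filling about fifteen minutes to reach 25 °C.

4. Time the solvent at least three times. Choose a capillary with a flow time long enough to make the kinetic energy correction negligible, following the manufacturer's guidance.

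5. Time five concentrations in each solvent. Aim for flow times about 1.2 to 2 times that of the solvent, and adjust the stock if necessary.

6. Divide each solution time by the solvent time to obtain relative viscosity, treating their densities as equal. Subtract one to obtain specific viscosity.

7. Plot specific viscosity divided by concentration against concentration, and extrapolate to zero. Do the same with the natural logarithm of relative viscosity divided by concentration. The intercepts should agree, and their common value is the intrinsic viscosity.

8. Repeat with freshly prepared stocks and compare the two salt conditions with their uncertainties. Expect a lower value in stronger salt, which screens the repulsion between charged groups and lets the chains contract.

Report the temperature, solvents, lot number and molecular weight, and cite the facility's analysis for the composition.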